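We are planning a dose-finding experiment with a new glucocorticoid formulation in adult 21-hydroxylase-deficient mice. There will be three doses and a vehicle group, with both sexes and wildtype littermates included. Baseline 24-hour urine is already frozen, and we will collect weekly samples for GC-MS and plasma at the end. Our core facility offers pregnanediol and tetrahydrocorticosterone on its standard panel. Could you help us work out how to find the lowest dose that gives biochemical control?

Your dose estimate depends on a readout that separates untreated mutants from wildtypes, so settle that first. The demonstrated urinary marker in both sexes is tetrahydroprogesterone with three additional hydroxyl groups, tentatively at positions 6, 11 and 16.

Adult mouse adrenals lack CYP17A1, so progesterone builds up behind the block. Human metabolism would point to pregnanediol, but mice hydroxylate steroids so extensively that the standard panel can miss the informative peak. Tetrahydrocorticosterone helps only in females. Expect it to be undetectable even in healthy males.

1. Before dosing, request full scans of the baseline urine as methyloxime-trimethylsilyl derivatives. Compare genotypes within each sex, keeping peaks that have no human library match.
2. Find a mutant-enriched compound consistent with C21H34O5, nominal mass 366. Adding 29 for its ketone and 72 for each of four hydroxyls gives 683, with fragments expected at m/z 652 and 562. Confirm these calculated values experimentally.
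3. Examine the whole spectrum and retention index, because tetrahydrocortisol shares that formula.
4. Select quantifier and qualifier ions from the spectrum you obtain. Unless you have an authentic standard, call the identity tentative and the concentrations semiquantitative.
5. Establish male and female cutoffs, test them in separate genotyped mice, and check agreement with plasma progesterone.
6. Run a pilot to see whether the marker falls with plasma progesterone during treatment. If it does, plot it against dose for each sex, alongside vehicle, and find the lowest dose that meets a target you have set in advance.

The pilot matters because the marker's treatment response and diagnostic accuracy are unestablished. Its support is limited to one line at one age, so repeat the scans if your animals age appreciably during dosing. You can record pregnanediol too, since it has not been shown to fail, but do not let the experiment depend on it.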